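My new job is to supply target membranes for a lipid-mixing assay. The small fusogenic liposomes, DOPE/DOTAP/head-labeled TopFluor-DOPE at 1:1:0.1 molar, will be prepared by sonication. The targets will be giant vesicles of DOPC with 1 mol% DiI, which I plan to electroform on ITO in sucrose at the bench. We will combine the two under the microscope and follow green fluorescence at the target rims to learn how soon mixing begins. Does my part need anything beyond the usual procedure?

The fusogenic recipe catches my eye, because DOPE/DOTAP with about 5 mol% of that head-labeled dye gives no usable giant vesicles by uncooled electroformation. Cleaning the slides with plasma and applying a stronger, faster field is not enough for it. If I had to grow giant vesicles from that stock, I would swell them for three hours at about 3 °C and turn up the AC amplitude.

But I should look at which lipid actually goes on the slides. The fusogenic mixture is being sonicated into small liposomes and never enters my chamber. My film is DOPC with 1 mol% DiI, exactly the sort of composition that the normal uncooled procedure suits. The two only meet after my vesicles have formed, so the liposomes cannot affect the swelling.

I therefore have no reason to borrow a chiller or alter the generator settings. I will dry the DOPC film, run our standard program at room temperature, and settle the targets in osmotically matched glucose, ready for the liposomes to be added.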